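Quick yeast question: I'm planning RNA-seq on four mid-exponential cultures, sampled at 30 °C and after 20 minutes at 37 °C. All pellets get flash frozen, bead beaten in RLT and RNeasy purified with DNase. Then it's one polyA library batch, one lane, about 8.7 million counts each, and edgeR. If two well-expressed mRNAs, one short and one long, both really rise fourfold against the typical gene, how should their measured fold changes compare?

Bead beating and silica columns don't recover every RNA equally. Long transcripts can shear and lose their 5′ portions during polyA selection, and RNeasy loses much of the RNA below about 200 nucleotides. But each fold change compares a transcript with itself. If the long mRNA is recovered half as efficiently as the short one, that factor appears at both temperatures and cancels.

To distort the comparison, the length bias would have to differ between the 30 °C and 37 °C samples. There's little reason for that when all pellets are frozen, mechanically broken in the same denaturing buffer and taken through one library batch. Even if the warmed cells broke slightly less readily, that would mainly lower total yield, which normalisation removes.

Both mRNAs should therefore read about fourfold up, a log2 fold change near 2, with edgeR's TMM normalisation setting the typical gene near zero. The longer one may collect more reads, but with good expression, your depth and four cultures, the two estimates should agree within ordinary replicate scatter.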